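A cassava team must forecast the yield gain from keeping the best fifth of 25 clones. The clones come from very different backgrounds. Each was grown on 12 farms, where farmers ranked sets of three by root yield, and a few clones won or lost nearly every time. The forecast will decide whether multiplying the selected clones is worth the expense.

**1. What would a quick forecast get wrong?**

It would probably understate the gain, which is roughly selection intensity × √heritability × genetic SD. Clones that almost always win or lose have enormous estimation variances. Inverse-variance weighting nearly erases them, lowering the genetic SD.

**2. How should the inputs be calculated?**

Fit Thurstonian means with residual variance one, derive quasi-variances q from their covariances, and check whether q explodes at extreme means. Retaining all clones, run REML on the means with random clone effects and weights 1/q. Heritability is 1 − v/(2 × genetic variance), with v the average prediction error variance of clone differences. The gain is in residual SD units.

**3. Can 12 farms per clone support the decision?**

That is doubtful. A genetic SD below two residual SDs generally calls for about 30, and a larger one may demand over 100. Because these thresholds come from a narrow set of simulations, the team should simulate its own trial with true SDs exceeding its estimate. No general correction factor exists, so substantial bias means adding farms before forecasting.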